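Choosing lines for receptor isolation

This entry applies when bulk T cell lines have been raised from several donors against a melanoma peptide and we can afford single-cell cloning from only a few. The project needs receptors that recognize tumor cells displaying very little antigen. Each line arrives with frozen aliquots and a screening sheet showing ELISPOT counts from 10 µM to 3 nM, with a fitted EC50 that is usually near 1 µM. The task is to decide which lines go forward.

A shortlist sorted by EC50 may discard the line containing the best receptors. The midpoint follows the bulk of the responding cells, whereas cloning may need only one rare, sensitive cell. Even a tenth of responders with a thousandfold greater sensitivity lowers EC50 by only about a fifth. Look for those cells in the low-dose tail.

1. Retest lines at matched expansion and check that their specific-cell frequencies are similar, because culture history and abundance can distort the ranking.
2. Titrate down to 10 pM, using 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. The screening range can end before sensitive cells stop responding. Add further dilutions if the last remains positive.
3. Seed duplicates at about 30,000 cells per well and include several wells without peptide. Increase the input if a few percent of the top response would be uncountable.
4. Rank lines by the lowest dose whose raw count reaches twice background. Also require about five extra spots and positivity at the doses above it, so that a stray well cannot select a line. Fix this rule before reading the plates.
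5. Compare backgrounds and replot each curve as a fraction of its maximum. Favor only tails that persist, since doubling response size alone can roughly halve the endpoint.
6. Treat lines positive at the final dilution as tied, because their limits are unknown. Keep EC50 as supporting information, and use a Mann–Whitney test on endpoints if donor groups need comparing.
7. Repeat the leading titrations before committing to cloning. Where tetramer is available, seek independent support from the lowest concentration that stains twice as many cells as control tetramer.

This ranking rests on little evidence and does not guarantee tumor recognition, so test the resulting clones on tumor cells. Once cells are cloned, EC50 is appropriate again.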